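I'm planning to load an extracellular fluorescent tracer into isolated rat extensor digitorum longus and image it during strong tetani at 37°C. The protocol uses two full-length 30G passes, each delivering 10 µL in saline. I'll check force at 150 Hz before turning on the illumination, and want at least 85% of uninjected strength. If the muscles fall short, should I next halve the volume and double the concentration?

Best answer: Phototoxicity can't explain a shortfall measured before the light comes on. Notice, though, that your fix changes what is delivered while leaving the route alone. If a route cuts across long load-carrying strands, each may be lost from end to end, and sending less down it won't save any.

This muscle's fibers run a little aslant, so a full-length track probably catches a great many. You could spend animals on smaller and smaller volumes, find the same weakness each time, and finally blame the tracer.

Two lengthwise 30G passes typically leave about 70% of maximal specific force even when the syringe is empty, so expect to miss your target. Adding 20 µL of saline has no discernible further cost.

Try one pass, or shorter passes, before cutting the volume. That should spare fibers, although you'll have to find out whether it reaches 85% and spreads the tracer well enough. For each path, compare dry-needled and tracer-injected muscles with untreated ones handled for equally long. Keep the 150 Hz test, as twitches can look fine. Turn to the solution and its volume if the injected muscles fall clearly below the dry-needled ones.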